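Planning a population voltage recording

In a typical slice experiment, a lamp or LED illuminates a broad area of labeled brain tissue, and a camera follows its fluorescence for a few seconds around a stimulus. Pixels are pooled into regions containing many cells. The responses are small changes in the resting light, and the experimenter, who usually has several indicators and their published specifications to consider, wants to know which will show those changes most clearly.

Measure baseline drift in the preparation itself, because photostability in single cells under a laser does not carry over to tissue averages, which include background fluorescence. Lamp-lit Archon1, despite its stable reputation, can give the dimmest and fastest-fading recordings. Allow several percent over three seconds, compared with a couple of percent for ArcLightD and around one for chi-VSFP. These expectations are provisional. For each candidate, acquire stimulus-free sweeps with the intended lighting and duration, and compute 100 × (F_start − F_end) / F_start on unfiltered data. Assess response size separately.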